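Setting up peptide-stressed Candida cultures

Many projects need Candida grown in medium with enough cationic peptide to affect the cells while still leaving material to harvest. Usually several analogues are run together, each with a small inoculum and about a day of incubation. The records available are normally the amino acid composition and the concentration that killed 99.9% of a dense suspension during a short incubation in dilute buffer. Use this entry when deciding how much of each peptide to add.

1. Give every analogue its own dose. Multiplying all buffer values by ten to allow for salt can abolish growth. A salt-tolerant peptide may inhibit dilute cultures at its unchanged buffer killing concentration, probably because fewer cells, longer exposure and a less demanding endpoint offset the salt. A sensitive relative may need about thirty times its own value, so the ranking can reverse.

2. Judge salt tolerance, since buffer potency does not reveal it. Greater hydrophobicity and several aromatic residues are clues. Retained killing in phosphate-buffered saline is better evidence, supported by helicity that rises with salt in circular dichroism.

3. Pilot whenever possible. Test twofold dilutions from about 0.4 to 100 μM by XTT reduction and find the IC90, the concentration that lowers metabolic activity by 90%. Match the final medium, cell density and duration, because each affects potency.

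4. Begin at one quarter to one half of that IC90. Adjust from the curve so that enough biomass remains.

5. Without a pilot, give a likely tolerant peptide one quarter to one half of its buffer killing concentration, assuming a few thousand cells per millilitre. Give a sensitive peptide roughly 8 to 15 times its buffer value. Both are guesses, especially when composition is unknown.

6. Grow a dilution plate beside the main cultures so that a wrong dose is caught before samples are committed. Confirm that treated cells grew substantially, though less than controls, and that most kept intact membranes.

7. Redetermine doses for dense cultures, biofilms or plasma. Biofilms can need many times more peptide, and plasma can abolish killing.

The evidence for these rules is narrow and limited to C. albicans. The link to structure is correlational, and the fractions have not been validated for transcriptomics, so always include step 6.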